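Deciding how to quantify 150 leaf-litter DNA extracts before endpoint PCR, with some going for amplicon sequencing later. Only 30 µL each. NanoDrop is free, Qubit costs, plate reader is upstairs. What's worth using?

I wouldn't quantify all 150 for endpoint PCR. Use a test PCR to choose a working dilution, and save fluorescence measurements for the samples going to sequencing. Litter extracts contain humic substances that absorb at 260 nm, so NanoDrop can greatly overestimate their DNA, and inhibition is more likely to decide success than concentration is.

Pick about a dozen extracts spanning your litter types and colours, and measure 1 to 2 µL of each with the Qubit high sensitivity dsDNA assay. Amplify them neat, at 1:10 and at 1:100, with BSA at about 0.4 µg/µL. Apply the dilution that works most consistently to the whole set, then troubleshoot only the failures. Putting 3 µL into 27 µL gives you plenty of 1:10 working stock and spares the originals repeated thawing.

For sequencing, ask the facility what concentration, volume and measurement method they require before using much extract. If you make the libraries yourself, the measurement that matters most is of the cleaned PCR products, so that you can pool them evenly. Qubit is the convenient choice for up to a few dozen samples.

If you need numbers for most or all of the 150, the trip upstairs is worthwhile, provided the reader measures fluorescence. PicoGreen or a similar dye in black plates, read at about 480 nm excitation and 520 nm emission, will cover the set in two plates with standards and is usually cheaper per sample. Use 1 to 2 µL of extract per well. Humics can also suppress fluorescence, so check a few dark extracts at two dilutions to see whether the corrected values agree.

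NanoDrop is still useful for investigating failures, where a low 260/230 suggests carryover, but don't normalise from it. Set aside 10 to 15 µL of each sequencing candidate now in low-bind tubes, and keep your extraction blanks to sequence alongside them.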